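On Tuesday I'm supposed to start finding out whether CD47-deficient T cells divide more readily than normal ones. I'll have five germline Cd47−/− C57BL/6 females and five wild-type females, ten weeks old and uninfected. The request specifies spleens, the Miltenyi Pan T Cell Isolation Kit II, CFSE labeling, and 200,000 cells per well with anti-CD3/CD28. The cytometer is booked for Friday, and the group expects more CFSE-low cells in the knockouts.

Ordinarily I would plate equal live counts and score all the CFSE-low events, but that would compare two different mixtures. The kit relies on CD49b, CD11b and B220 to pull out NK cells. Immature ones lack all three, and knockout preparations retain more of them. There are roughly one to two million in a knockout spleen before selection. NK1.1+ cells will also have divided by Friday, more in the knockout wells, which could push the result in just the direction everyone expects.

First, I'll set aside cells from all ten preparations before the CFSE goes in, plus some unseparated spleen to show me where the NK gate belongs.

Second, I'll block Fc receptors and add a viability dye with antibodies to CD3, CD4, CD8, NK1.1 and CD122. DX5 is no use here, since it detects the CD49b these cells lack.

Third, I'll write down the CD3+ and CD3−CD4−CD8− populations, and the NK1.1+ subset of each, as fractions of live singlets.

Fourth, I'll divide 200,000 by each CD3+ fraction to get the live cells per well. Supposing a fraction of 0.80, I would plate 250,000.

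Fifth, I'll stain again on Friday and analyze CFSE within NK1.1-negative CD4+ and CD8+ cells. Surface CD3 falls after stimulation, so I won't hang the gate on it.

That evens out the input and removes the contaminants' own signal, though they could still affect the T cells around them. With few contaminants at similar levels, it is enough. Otherwise I'll need kit-isolated and further-purified cells side by side at equal T-cell numbers, and I'll accept a T-cell difference only if it persists in the purer wells. I'd try a CD4 and CD8 sort first, because depleting with anti-NK1.1 takes out NKT cells and leaves NK1.1-negative precursors.

The T cells may well differ too. I'll reserve the sorter for Tuesday and build Friday's figure from the T-cell gates.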